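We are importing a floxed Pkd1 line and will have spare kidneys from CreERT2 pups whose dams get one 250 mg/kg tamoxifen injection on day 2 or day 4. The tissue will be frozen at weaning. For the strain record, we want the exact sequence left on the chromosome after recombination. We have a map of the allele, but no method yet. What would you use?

Material induced at different ages raises the question of whether the same treatment worked equally well in each. Here it probably won't. Measured kidney Pkd1 deletion falls from around 30% to under 10% across those two days, for reasons still unknown, and that would confound any comparison of disease severity.

You are asking what the product is, though, and its abundance doesn't change that. Cre joins the same two loxP sites at either age, and even a few percent deletion leaves hundreds of templates in 100 ng of DNA.

Ordinary endpoint PCR will do. Place one primer on each side of the floxed region, far enough out to read cleanly through the remaining loxP site. Amplify from either set of kidneys, purify the short recombined band, and Sanger sequence both strands.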